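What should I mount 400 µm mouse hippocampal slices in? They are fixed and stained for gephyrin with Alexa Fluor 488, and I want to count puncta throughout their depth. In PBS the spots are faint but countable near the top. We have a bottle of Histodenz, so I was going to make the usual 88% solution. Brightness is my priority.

Cut the Histodenz to 32% w/v and recover the refractive index with 25% w/v 2,2'-thiodiethanol and 20% w/v N-methylglucamine, adjusted to pH 7-8 with HCl. This mixture is OPTIClear. Histodenz is iohexol, which, like related iodinated contrast agents, dims xanthene dyes such as Alexa Fluor 488. More iohexol means less signal, so 88% could hide your weakest puncta. Soak for six hours at 37 °C and image promptly in that liquid. Some dimming remains, and the benefit for puncta is extrapolated, so compare surface spots on a spare slice before and after soaking.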